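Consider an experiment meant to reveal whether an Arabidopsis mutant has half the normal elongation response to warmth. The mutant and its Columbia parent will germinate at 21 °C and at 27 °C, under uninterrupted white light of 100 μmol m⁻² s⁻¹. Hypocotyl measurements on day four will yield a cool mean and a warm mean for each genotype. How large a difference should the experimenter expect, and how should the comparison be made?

Let C be the cool length and r the fractional increase, so that the warm length is W = C(1 + r). A mutant with the same baseline and half the response reaches C(1 + r/2). Its shortfall relative to warm wild type is therefore r/[2(1 + r)].

Shortening the controls with bright light seems helpful, but C cancels, whereas r depends on the light. For Columbia warmed from germination in continuous white light, r is about 0.2 at 100 μmol m⁻² s⁻¹, largely because CRY1 suppresses the response. The shortfall is then about 8%, which seedling variation can easily obscure. At 10, r is about 1.5 and the shortfall becomes 30%.

Schedule and day length also govern r. It is large in bright eight-hour days, or in continuous light at 100 when four cool days precede four warm ones.

Thus, first measure wild-type r = W/C − 1 under the actual lamps at both 100 and 10. Unless the bright response proves strong, compare genotypes at 10, reporting C and W alongside the percentages.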